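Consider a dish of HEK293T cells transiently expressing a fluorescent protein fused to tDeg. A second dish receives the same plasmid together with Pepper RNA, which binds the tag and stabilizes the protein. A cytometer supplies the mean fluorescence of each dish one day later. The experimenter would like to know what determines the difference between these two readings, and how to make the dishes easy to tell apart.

Fluorescence reflects protein made minus protein removed. Write the control reading as A + U, for autofluorescence plus uncleared reporter, and let Pepper rescue an additional P. Activation, the ratio of means, is then 1 + P/(A + U). Too little synthesis makes P small. Synthesis that outpaces degradation inflates U, pushing activation toward one. Even EFS appears to overshoot, so a convenient backbone may fail. Because this model is inferred, measure the ratio under UbC and miniCMV with comparable Pepper, and take the highest with a nearly dark control and usable signal, probably UbC.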